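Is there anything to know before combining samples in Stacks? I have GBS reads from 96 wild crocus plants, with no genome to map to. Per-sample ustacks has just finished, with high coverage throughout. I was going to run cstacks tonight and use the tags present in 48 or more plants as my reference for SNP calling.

Yes, cstacks can omit most shared tags without complaint, especially at high coverage. Put every consensus, uniquely named by plant, into one FASTQ with dummy high qualities. Run ustacks on that with `-m 1 -M 2 -N 4`, since each entry represents a whole locus.

Apply your 48-plant cutoff, then use blastn to keep one tag per group with 98% or greater identity. Do this before mapping, or alleles will attract reads separately and mask SNPs.

Testing has been limited, so run cstacks alongside to see what you gain.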